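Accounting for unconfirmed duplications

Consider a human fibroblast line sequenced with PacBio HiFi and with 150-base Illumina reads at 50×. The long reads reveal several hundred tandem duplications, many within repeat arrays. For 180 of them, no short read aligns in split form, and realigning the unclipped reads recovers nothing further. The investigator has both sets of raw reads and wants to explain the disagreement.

Measure two things on the duplicated allele before naming a cause: how distinctive its junction is, and how many short reads cross it perfectly. Identical repeat copies seem a sufficient explanation, but expect about three in four such junctions to be distinguishable, usually with hardly any correctly sequenced reads.

Both measurements need an accurate long-read consensus of that haplotype, with 2 kb flanks. Keep events at least 4 kb apart whose consensus contains just the expected duplication, closely matches at least three spanning reads and leaves no residual variants.

Align every 150-base window crossing a breakpoint to the local reference, with and without the duplication introduced. Expected support is the fraction favouring the edited version. Then map the real reads to the consensus and count crossings free of mismatches and indels. Regional depth cannot replace this count, since other copies and noisy reads inflate it.

A fraction below 0.3 marks an uninformative junction. One of 0.5 or more suggests poor sequencing when clean crossings number under five, well below those of supported duplications. This diagnosis does not identify a mechanism.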